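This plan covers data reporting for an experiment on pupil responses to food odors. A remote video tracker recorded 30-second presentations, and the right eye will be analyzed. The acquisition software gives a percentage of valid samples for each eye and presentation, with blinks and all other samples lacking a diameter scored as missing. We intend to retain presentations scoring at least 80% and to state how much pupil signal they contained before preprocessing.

A tracker's quality percentage reflects pupil coverage only if all time without a pupil measurement counts against it. SMI's tracking ratio fails this condition because it exempts labeled blinks, which can include long dropouts. Our software scores blinks as missing and reports each eye separately. A gap therefore lowers the right eye's percentage regardless of its label, and we will use that percentage as supplied.

We will retain presentations with a right-eye score of 80% or more. Measured seconds will equal the score divided by 100 and multiplied by 30, so every retained presentation will contain at least 24 seconds of recorded pupil signal. No separate recount of raw samples is needed to establish that minimum.

For each odor, we will report the numbers of presentations retained and excluded, together with the median and minimum measured seconds among those retained. We will identify these as durations before preprocessing, after which routine cleaning and baseline handling will proceed as usual.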